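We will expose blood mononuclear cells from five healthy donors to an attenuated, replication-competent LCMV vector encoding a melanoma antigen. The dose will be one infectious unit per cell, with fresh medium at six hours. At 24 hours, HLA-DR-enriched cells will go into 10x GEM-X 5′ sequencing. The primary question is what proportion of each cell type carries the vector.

Most analysts would first order custom primers, since arenavirus RNA lacks a poly(A) tail. However, standard oligo-dT detects it anyway, in about a third of monocytes. Custom primers might find more, but we will keep the kit unmodified and target at least 30,000 reads per cell. We will add the four viral genes and transgene to the reference, because their reads otherwise go uncounted. Donor-matched mocks, empty droplets and exposed lymphocytes will reveal background. Since detection does not prove productive infection, our endpoint will be the fraction containing any vector RNA, per donor and cell type.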